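Does a hole in a coating prove that it was digested? Cancer cells are often scored by the dark patches they make in fluorescent gelatin, but some tear the film, probably by pulling harder. Whenever force can shift a weakly held layer, mechanical damage may pose as the activity being measured.

**Exercise**

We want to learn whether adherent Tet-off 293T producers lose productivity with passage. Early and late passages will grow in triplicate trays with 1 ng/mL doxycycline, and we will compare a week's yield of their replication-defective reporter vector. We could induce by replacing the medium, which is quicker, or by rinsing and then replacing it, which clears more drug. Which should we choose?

**Solution**

The options differ in how much force reaches a delicate layer. The cells now occupy the gelatin's position, with moving liquid doing the pulling. Rinsing tends to depress cumulative yield by an inconsistent amount, probably by weakening attachment. That scatter could hide a real passage effect or suggest a false one.

Choose replacement without rinsing, since medium changes alone induce these cells from this dose. Drain every tray gently and refill straight away, slowly, with 0.2 mL/cm² of warm doxycycline-free medium. Discard and refeed at 24 hours, and collect daily from 48 hours. Compare the passages by total yield per area, counting detached cells alongside.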